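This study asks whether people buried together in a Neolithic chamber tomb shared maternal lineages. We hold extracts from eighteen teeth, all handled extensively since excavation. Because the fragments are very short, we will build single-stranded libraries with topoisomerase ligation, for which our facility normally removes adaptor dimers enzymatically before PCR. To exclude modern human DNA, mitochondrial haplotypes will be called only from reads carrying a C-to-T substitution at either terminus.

Haplotype calling depends on damage surviving library preparation, so we will omit digestion with uracil-DNA glycosylase (UDG) and APE 1. UDG also attacks deaminated sample cytosines, and the copied strand remains incomplete until fill-in, after digestion. The 3′ C-to-T signal can vanish despite ordinary yield, mapping and 5′ damage, leaving our filter fewer authentic reads.

**Preparation.** Dimers will be suppressed by a short, HPLC-purified, 5′-phosphorylated first adaptor carrying an abasic dSpacer in place of the uracil near its 5′ end. We will ligate, copy with Taq, attach the second adaptor and purify. Five minutes of fill-in at 72°C in the PCR mix will precede denaturation and uracil-tolerant amplification.

**Controls.** A blank and a dilution series will establish where dimers emerge, as dSpacer is weaker than digestion at very low input.

**Acceptance.** Evidence for this approach is narrow, so shallow sequencing must show C-to-T rising separately at both ends before we filter reads. Any previously digested library showing only 5′ damage will be rebuilt without UDG before that individual is excluded.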